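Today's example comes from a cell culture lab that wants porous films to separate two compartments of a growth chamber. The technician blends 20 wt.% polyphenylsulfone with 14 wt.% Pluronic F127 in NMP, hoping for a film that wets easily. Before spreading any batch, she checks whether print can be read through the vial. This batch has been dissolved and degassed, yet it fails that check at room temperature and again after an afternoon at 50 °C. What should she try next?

She should try the freezer. Most of you would add heat, but heat drives this blend apart. It has two phases from 20 °C right up to the solvent's boiling point. So she seals the vial, cools it to about −16 °C, and lets it come back only to room temperature. The cold mixes the components, and they are slow to separate again, giving her a clear, metastable liquid to spread promptly on unheated glass. Overnight cooling is just a starting guess, so if the print still looks blurred, she cools it longer.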